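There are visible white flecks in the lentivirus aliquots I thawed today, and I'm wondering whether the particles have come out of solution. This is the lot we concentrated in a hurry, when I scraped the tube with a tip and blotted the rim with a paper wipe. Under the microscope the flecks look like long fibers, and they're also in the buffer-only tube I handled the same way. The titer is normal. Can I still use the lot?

Yes, very probably. The flecks are almost certainly fibers from the paper wipe, perhaps with some plastic shavings from the scraping. Aggregated virus doesn't form long fibers, the buffer-only tube has them too, and the normal titer says you haven't lost much activity.

To remove them, spin a thawed aliquot at about 500 to 1,000 × g for 3 to 5 minutes at 4 °C and transfer the supernatant, leaving the last few microliters behind. Do this as you use each aliquot to avoid an extra freeze and thaw. If fibers persist, use a small 0.45 µm PES filter and recheck the titer, since small volumes suffer noticeable losses.

The remaining concern is sterility, because the wipe probably wasn't sterile and spinning won't correct that. Incubate a little of the lot in antibiotic-free medium at 37 °C for three to five days, and check your titration wells if you still have them. If nothing grows, carry on with routine cell culture work, but discard the lot if anything does. For animal injections or irreplaceable primary cells, I'd use a fresh prep.

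Next time, aspirate the last drops with a sterile tip, and let the pellet soften in cold buffer for a couple of hours or overnight so that it resuspends without scraping.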